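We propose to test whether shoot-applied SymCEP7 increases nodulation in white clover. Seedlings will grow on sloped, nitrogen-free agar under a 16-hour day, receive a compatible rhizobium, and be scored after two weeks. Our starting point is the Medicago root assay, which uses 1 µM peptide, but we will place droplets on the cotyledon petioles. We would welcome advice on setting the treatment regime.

Reviewers commonly ask whether background nitrate will suppress nodulation, but your medium contains none.

I am more concerned that your reference assay delivers the signal to a different organ. When much of a compound is held up on its way to the receptor, the amount and lead time that work reflect that obstacle. Enter beyond it, and both can be wrong.

In Medicago roots, most applied peptide remains outside the endodermis. Petiole droplets avoid this layer, which is probably why they promote nodulation at only 10 pM to 10 nM. At 100 nM the benefit vanishes, and at 1 µM nodules are fewer and later. Clover's inhibitory threshold is unknown, so reversal there is only a suspicion, but borrowing the root dose could lead you to dismiss a responsive species.

Please measure the shoot curve in clover itself. Use water and tenfold dilutions from 1 µM to 1 pM, with about 24 plants each. Make 10 nM the positive control, since it does promote nodulation through clover shoots. Apply 10 µl and top up daily for five days. Begin by inoculation: Medicago shoots don't need the two-day lead that roots do, but seem not to tolerate a day's delay. Add an earlier count, compare each dose separately with water, and repeat the series before choosing a working concentration.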